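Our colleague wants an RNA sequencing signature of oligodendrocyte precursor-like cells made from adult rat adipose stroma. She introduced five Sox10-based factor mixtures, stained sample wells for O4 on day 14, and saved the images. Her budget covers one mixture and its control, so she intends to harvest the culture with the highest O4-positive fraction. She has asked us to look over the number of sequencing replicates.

Postpone the harvest and choose the culture by myelin-associated glycoprotein (MAG) and cell shape at about four and six weeks. Sox10 by itself makes these cells divide and display O4 without completing conversion. Her signature could therefore describe a partial Sox10 response, however many replicates she buys. Day 14 also precedes the first converted cells, which take three to four weeks.

She should keep the transgenes on and stain whole sister wells for MAG and nuclei, with vector-only wells setting background. For each mixture, she should calculate 100 × MAG-positive cells with small bodies and branched processes / intact nuclei, then select the clearest improvement over Sox10 alone. MAG works because it is initially absent and comes on early here. Substituting MBP, MOG, O1 or CNPase would fail because the stromal cells already express them.

Early converts are scarce, so a sample dominated by them may require three months or more. This guidance rests on one laboratory's work, and she should rescore a sister well at harvest and check myelin protein zero and periaxin, since Schwann cells also make MAG.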